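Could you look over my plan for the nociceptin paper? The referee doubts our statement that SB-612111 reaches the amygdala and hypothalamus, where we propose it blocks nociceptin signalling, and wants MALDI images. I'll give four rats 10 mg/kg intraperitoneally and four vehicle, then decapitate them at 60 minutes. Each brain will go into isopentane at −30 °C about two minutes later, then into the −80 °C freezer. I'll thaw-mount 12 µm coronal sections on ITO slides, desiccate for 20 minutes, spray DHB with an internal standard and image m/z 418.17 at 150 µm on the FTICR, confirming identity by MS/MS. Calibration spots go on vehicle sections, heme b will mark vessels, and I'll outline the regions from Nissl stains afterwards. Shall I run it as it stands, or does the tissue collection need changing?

The main reason to change the collection would be that unperfused brains contain blood, so a convincing image could show drug that never left the vessels. Heme b will flag large vessels, but at 150 µm virtually every pixel includes capillaries. Taking a typical blood volume of 3%, though, blood alone would give a tissue concentration only about 3% of that in the circulation. SB-612111 is a lipophilic, centrally active base, so I would expect considerably more. Your calibration spots supply the tissue concentration, leaving blood as the only unmeasured part of that comparison. Perfusion would add delay and risk washing drug out, so it seems a poor trade.

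Could the drug move before freezing? Assuming a tissue diffusion coefficient of 100 µm² per second, generous for a strongly bound compound, two minutes allows about 150 µm of movement along one axis. That is one pixel, against regions a millimetre or more across. Isopentane at −30 °C is conventional for freezing rat brain without cracking, and thin sections dry quickly, so neither freezing nor thaw-mounting should create a regional signal. Ventricular fluid and the leaky median eminence could contribute locally, but your images and Nissl outlines should distinguish that from signal throughout the hypothalamus, and neither would explain the amygdala as a whole.

Mistaken identity is well covered by accurate mass, MS/MS and vehicle brains, while the internal standard addresses regional ion suppression. The images will not prove receptor blockade, but the referee asked whether the drug arrives, and four treated rats can reasonably answer that.

I am fairly confident the design is sound, so run it with the brain collection unchanged. Just save trunk blood at decapitation, so that you can measure the possible vascular contribution if the tissue signal is weak or the referee presses.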